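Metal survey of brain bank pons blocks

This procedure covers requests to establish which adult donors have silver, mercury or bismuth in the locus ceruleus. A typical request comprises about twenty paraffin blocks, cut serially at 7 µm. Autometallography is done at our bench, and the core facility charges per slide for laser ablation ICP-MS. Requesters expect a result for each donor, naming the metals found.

The customary economy is to ablate only stained cases. This undercounts metal, because the stain, although more sensitive, reveals only reactive inorganic deposits.

1. Stain and map adjacent sections from every donor, comparing the same side. Each technique finds cases that the other misses.
2. Budget for about half or more of unstained donors to map positive, chiefly for silver. This guide is thinly supported and applies only to this nucleus.
3. Include a known positive and a counterstain-only slide, to expose failed development and distinguish pigment from grains.
4. Score silver-107, mercury-201 and bismuth-209 against blanks and nearby tissue without seeing the stain, so that expectations cannot sway calls.
5. Tabulate all four outcomes. Divide ablation-only cases by all unstained cases and give a binomial interval, to measure how often our own negatives mislead.
6. For double positives, restain a further section after potassium cyanide treatment, observing the cyanide safety protocol. A mapped element need not be the one in the grains. Cyanide strips silver, so remaining grains point to mercury or bismuth.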